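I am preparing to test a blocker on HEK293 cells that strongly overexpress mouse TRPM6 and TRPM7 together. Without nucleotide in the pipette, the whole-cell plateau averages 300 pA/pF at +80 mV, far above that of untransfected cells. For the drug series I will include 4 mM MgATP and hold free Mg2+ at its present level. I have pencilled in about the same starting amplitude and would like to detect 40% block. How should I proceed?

The MgATP sensitivity of TRPM6/TRPM7 current depends on whether the channels are native or overexpressed. Native current in mouse trophoblast stem cells is half inhibited near 3.2 mM, so someone recording it would have to allow for losing more than half at 4 mM. Your current comes from co-overexpressed subunits, and those heteromers are reported to be insensitive to MgATP. The native curve does not apply, and 300 pA/pF is a reasonable planning figure.

Go ahead with 4 mM MgATP. Keep free Mg2+ matched as you intend, counting the share bound by ATP and your chelator, since free Mg2+ inhibits in its own right.

Select cells that express both constructs, apply voltage ramps, and wait for a stable, outwardly rectifying current. Measure it at +80 mV, apply the blocker, and then wash it out. Express block relative to each cell's own plateau, and interleave vehicle applications to account for rundown. Your first few baselines will confirm the amplitude, and the scatter in fractional block will tell you how many cells you need.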